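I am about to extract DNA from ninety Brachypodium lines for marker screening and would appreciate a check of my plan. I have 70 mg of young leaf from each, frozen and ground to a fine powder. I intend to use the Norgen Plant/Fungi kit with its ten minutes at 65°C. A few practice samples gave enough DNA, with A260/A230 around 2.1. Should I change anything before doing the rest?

Your yield arises in two stages, as lysis frees DNA from the powder and the silica then captures some of it. Heating can help the first stage while possibly harming the second. With this CTAB kit, young leaves of eudicot crops such as squash and tomato tend to yield more at room temperature, perhaps because less mucilage and polysaccharide dissolves.

Brachypodium is a grass, however, and you should expect omitting heat to lose some DNA. Your purity readings also give no hint of co-extracted contaminants. Go ahead as planned.

Add 500 µL Lysis Buffer L and 1 µL RNase A to each powder, vortex for 20 seconds, and incubate at 65°C for 10 minutes, inverting two or three times. Mix in 100 µL Binding Buffer I and leave on ice for 5 minutes. Clarify through the filter column at 20,000 × g for 2 minutes, then follow the remaining instructions. Set each dilution from that sample's fluorometer reading, and check a few extracts on a gel for an intact high-molecular-weight band.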